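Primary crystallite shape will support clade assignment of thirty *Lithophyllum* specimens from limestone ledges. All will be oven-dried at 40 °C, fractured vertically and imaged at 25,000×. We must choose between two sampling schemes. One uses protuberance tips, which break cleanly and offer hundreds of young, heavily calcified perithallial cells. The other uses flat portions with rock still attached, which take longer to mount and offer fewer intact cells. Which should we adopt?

Review: The options are presented as differing in effort and cell numbers, but they also differ in which tissues they contain. Where a diagnostic feature is not equally legible throughout a specimen, an abundance of cells cannot compensate for having the wrong ones.

Young, solid tips sound like the safer material, yet observation in this genus suggests otherwise. Perithallial crystallites can appear irregular or granular, for reasons still unsettled, and the overlying epithallus is usually little better. Tips could thus yield false granular scores and leave real Lithophylloideae looking misplaced. The flat pieces retain the hypothallus, which tends to have the most regular rhomboidal plates.

I recommend the second scheme, with the hypothallus specified as the tissue scored. Find the cells lying on the limestone or, where those are crushed, a secondary hypothallus overgrowing an old conceptacle. Image the boundaries between filaments and score the outermost wall layer, leaving out the radial rods and the lumen lining. Look for face-on rhomboids about 0.3–0.4 µm across in several cells.

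Support for this preference comes from few specimens, and other laboratories have had mixed outcomes. Full-thickness pieces let you check it, so photograph the perithallus too in the first few, label every image by tissue, and compare specimens hypothallus to hypothallus.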